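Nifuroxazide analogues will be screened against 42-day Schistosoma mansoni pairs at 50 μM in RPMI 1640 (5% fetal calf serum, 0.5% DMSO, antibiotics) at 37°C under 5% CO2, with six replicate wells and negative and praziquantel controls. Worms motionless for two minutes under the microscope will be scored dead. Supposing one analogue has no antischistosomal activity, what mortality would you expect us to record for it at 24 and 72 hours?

The worms will sit in 0.5% DMSO for three days, so an inactive analogue is effectively a test of the solvent. Could that alone stop them moving and make the compound look potent? It would have to leave an adult completely still for two minutes, and that kind of damage takes DMSO concentrations several times higher. Adult S. mansoni tolerate 0.5% well over this period, and RPMI with serum at 37°C under 5% CO2 keeps them active for longer than the assay lasts. Even a slightly sluggish worm would still be scored alive. Negative controls in the same medium also share the solvent exposure, so it would not be credited to the analogue.

I would expect you to record 0% mortality at 24 hours and 0%, or very close to it, at 72 hours, matching the negative controls. An occasional worm injured during recovery might die, but across the six wells the worms should keep flexing and moving their suckers, while those given an effective praziquantel dose become contracted and immobile.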